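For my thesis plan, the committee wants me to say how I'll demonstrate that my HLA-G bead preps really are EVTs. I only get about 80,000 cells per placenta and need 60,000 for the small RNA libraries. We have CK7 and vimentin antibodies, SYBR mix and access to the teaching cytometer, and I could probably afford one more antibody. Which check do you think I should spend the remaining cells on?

I'd spend most on flow cytometry, since it tells the committee what percentage of the single cells is EVT. Buy a directly conjugated HLA-G antibody recognising a different epitope from your capture clone, and check that the beads don't block it. CK7 alone can't distinguish EVTs from villous trophoblast.

1. Set up titration, compensation and gates on unsorted digest and column flow-through, which spares your EVTs. JEG-3 cells make a good positive control if you can borrow some.
2. Before lysis, inspect several hundred Hoechst-stained cells under a microscope. First-trimester villi release weakly HLA-G-positive syncytiotrophoblast fragments that can co-purify and add disproportionate RNA, and flow may miss them. If you see large multinucleated bodies, remove them from the library fraction with a micropipette and recount.
3. Stain the rest of the 20,000 cells in one tube, first for surface HLA-G, then for CK7 and vimentin after fixing and permeabilising. Check that your antibodies can be detected in separate channels, and that any anti-mouse secondary won't also label the HLA-G antibodies.
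4. Minimise washes, use low-binding tubes and acquire everything. A few thousand intact singlets are enough.
5. State a threshold in advance, such as 90% positive for HLA-G and CK7, with under 5% vimentin positive.

If the cytometer or antibodies won't support that panel, run HLA-G alone by flow and stain a few thousand cells on a slide for CK7 and vimentin. SYBR qPCR for HLA-G, ITGA5 and ITGA6, plus CGB for syncytial carryover, is useful support if any library RNA is left, but it shows enrichment rather than purity.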